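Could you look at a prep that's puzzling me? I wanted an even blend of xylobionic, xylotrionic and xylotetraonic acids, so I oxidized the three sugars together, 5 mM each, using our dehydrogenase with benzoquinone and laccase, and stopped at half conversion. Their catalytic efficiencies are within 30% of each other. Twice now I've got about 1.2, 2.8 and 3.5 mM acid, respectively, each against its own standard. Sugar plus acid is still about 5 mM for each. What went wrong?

Probably nothing went wrong at the bench. A dehydrogenase can favor longer chains in a mixture more than its single-sugar efficiencies predict, even if the sugars convert similarly on their own. The cause is unclear, and it may not hold for every enzyme.

In simple competition, the logarithms of the fractions remaining give the relative kcat/Km values. Your 76, 44 and 30% remaining imply about 1 : 3 : 4.4, far beyond a 30% difference. Tighter binding of the longer sugars is already counted in kcat/Km, and your mass balances argue against hydrolysis or losses.

There are two other explanations worth checking:

- The constants came from different conditions. Look at pH, temperature and enzyme batch first, since changing the acceptor alone shouldn't alter the ratios in simple ping-pong kinetics.
- The constants are off. Poorly constrained fits could do it, as could a fast-reacting contaminant that inflated xylobiose's rate in a dye assay.

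To check, run the mixture under both assay and prep conditions and measure each sugar and acid at several points during partial conversion. The same bias in both means the constants are off or don't carry over to mixtures. Either way, plan from the mixture's ratios. If they drift, test whether added acids shift them.

For an even blend, I'd run to completion with good aeration and pH control, adding more enzyme until the xylobiose is gone. If it stalls, oxidize each sugar separately and blend by measured acid content. If leftover sugar is acceptable, start with 10.4 mM xylobiose, 4.5 mM xylotriose and 3.6 mM xylotetraose, and stop at 7.5 mM total acid. That should give about 2.5 mM of each if the preference holds at the new proportions, so try it on a small scale first.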